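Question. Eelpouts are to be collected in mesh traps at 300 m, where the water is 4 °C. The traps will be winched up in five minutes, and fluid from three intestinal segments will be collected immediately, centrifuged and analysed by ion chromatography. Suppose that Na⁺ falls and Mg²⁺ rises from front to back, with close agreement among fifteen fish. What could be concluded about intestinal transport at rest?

Model answer. Every specimen reaches the investigator by the same forceful journey through its surrounding medium. Such a journey can push the medium into any open cavity, leaving most near the opening and least at the far end. Because all specimens travel alike, the resulting pattern can be highly repeatable.

These fish are pulled through seawater, which is richer in NaCl and poorer in Mg²⁺ than their intestinal fluid. Any that entered would raise anterior Na⁺, Cl⁻ and osmolality and lower anterior Mg²⁺. That gives the supposed profile, as does progressive absorption of salt and water, and agreement among fish cannot separate the two. The data could therefore be reported only as post-capture values.

A few minutes of ascent probably forces seawater into the intestines of angled fish, even those lacking a swim bladder. Whether trapped eelpouts are affected needs checking. Compare each fish's anterior fluid with its plasma, since an excess near 100 mOsm/kg would suggest intrusion. To estimate the resting state, transfer most of a catch directly to aerated seawater at 4 °C. Sample at intervals from about nine days onward until values level off, always after at least four days without food or handling. Treat identically processed deck samples as the capture-affected comparison.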